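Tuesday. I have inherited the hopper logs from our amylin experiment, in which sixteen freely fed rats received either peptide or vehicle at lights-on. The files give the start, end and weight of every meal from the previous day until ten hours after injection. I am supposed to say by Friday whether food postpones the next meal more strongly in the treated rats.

I need gut fullness at each meal's end. Interval divided by meal size would ignore leftovers and confuse baseline waiting with fullness-dependent delay. Starting from zero after a long pause yesterday, I'll update fullness as x = max(0, √x_previous − k × gap/2)² + grams, where gap is the time since eating stopped. I'll use one emptying constant k throughout, chosen to predict held-out control intervals. Then I'll fit `interval ~ fullness * group + (1 | rat)` to light-phase intervals after injection, comparing slopes (delay per gram) and predicted intervals at equal fullness.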